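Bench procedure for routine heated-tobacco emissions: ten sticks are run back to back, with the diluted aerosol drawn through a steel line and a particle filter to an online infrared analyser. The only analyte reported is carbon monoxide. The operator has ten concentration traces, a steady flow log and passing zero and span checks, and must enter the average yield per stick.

1. Confirm the analyte. Nicotine can be absorbed by accumulating condensate and read progressively lower and later, which would justify keeping only the first sticks after cleaning. Carbon monoxide passes through such deposits, so that restriction is unnecessary here.
2. Integrate each background-corrected mass concentration trace and multiply by total diluted flow at the same temperature and pressure, because yield depends on the whole signal.
3. Enter the mean and standard deviation of all ten sticks as usual, since late sticks are as valid as early ones.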